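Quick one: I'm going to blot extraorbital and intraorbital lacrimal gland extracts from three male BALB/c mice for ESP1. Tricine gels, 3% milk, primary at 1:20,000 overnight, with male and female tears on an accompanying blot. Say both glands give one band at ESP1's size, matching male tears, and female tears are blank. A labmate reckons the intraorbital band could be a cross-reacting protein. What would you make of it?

I'd read it as ESP1 in both glands. Cross-reaction is possible with any antibody, but the pattern you describe gives little reason to favour it.

Think about what the other protein would have to be. It would need to bind the antibody well at 1:20,000 in milk, run at the same position as ESP1 on a Tricine gel, which resolves small proteins well, and be the only thing detected in that extract. An antibody that was broadly sticky would usually give extra bands in something as complex as a gland homogenate, and you have a single band in each tissue.

The most credible candidates would be other members of the ESP family, since they are small and related in sequence. But they are secreted, and the intraorbital gland drains into the tears. A cross-reacting relative made by both sexes should therefore turn up in female tears, which are blank. That leaves a male-specific relative of the same size, or a non-secreted protein that happens to share both the size and an epitope. Neither is strictly excluded, but both need more coincidence than the simple explanation, which is that two lacrimal glands with very similar secretory tissue make the same tear protein.

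Your tear samples supply the relevant comparison, because adult male BALB/c mice secrete ESP1 and females essentially do not. Having them on an accompanying blot is fine for judging size and presence, provided you align the markers and process the two blots alike.

If all three males give that pattern, I'd report that ESP1 was detected by immunoblot in both the extraorbital and intraorbital glands, and show the male and female tear lanes alongside as the evidence for specificity.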